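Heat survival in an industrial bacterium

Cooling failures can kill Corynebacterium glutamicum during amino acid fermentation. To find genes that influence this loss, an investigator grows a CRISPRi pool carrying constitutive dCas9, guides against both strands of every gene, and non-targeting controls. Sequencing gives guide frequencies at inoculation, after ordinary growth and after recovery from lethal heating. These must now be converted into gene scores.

Treat template-strand guides as a separate set of weak alleles. Relying solely on strong, coding-strand guides misses ribosomal genes, because cells carrying those guides disappear before heating. Mild knockdowns persist and still affect these dosage-sensitive genes.

When an essential gene retains fewer than two well-counted coding-strand guides, average log2(heated/untreated) over its template-strand guides and label the score. Plot these guides by function against non-targeting controls, looking for a collective ribosomal rise. Such protection is only a prediction for heat, and slow growth can imitate it, so confirm it by counting surviving colonies.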